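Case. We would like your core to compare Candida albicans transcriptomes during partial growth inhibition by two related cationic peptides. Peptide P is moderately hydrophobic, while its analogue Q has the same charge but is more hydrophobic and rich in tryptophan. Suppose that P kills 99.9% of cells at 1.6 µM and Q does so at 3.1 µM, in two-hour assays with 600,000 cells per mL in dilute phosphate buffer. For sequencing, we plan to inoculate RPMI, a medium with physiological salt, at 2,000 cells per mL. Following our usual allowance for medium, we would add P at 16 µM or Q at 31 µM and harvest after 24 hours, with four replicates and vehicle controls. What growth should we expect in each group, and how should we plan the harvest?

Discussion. Let's start from the read counts. To reflect partial inhibition, they must come from living cells that are still being slowed by peptide at 24 hours, and to a similar degree in both groups. The doses assume that moving into RPMI costs each peptide the same tenfold in potency. Would it?

Salt screens the electrostatic attraction that brings a cationic peptide to the cell surface. P probably depends heavily on that attraction, so it could lose tenfold or much more. Q has the same charge, but hydrophobicity and tryptophan favour membrane insertion in a way that salt does little to weaken. Its slightly poorer showing in dilute buffer says little about the ranking in RPMI.

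Then there is the inoculum. We would have three hundred times fewer cells and ten times more peptide, so three thousand times more peptide per cell. That won't translate directly into potency, but it removes much of any protection from cells soaking up peptide. And with only 2,000 cells per mL, a 99.9% kill leaves two.

Could something rescue the Q cultures? No serum is mentioned, so I can't count on protein binding. Adsorption to plastic or self-association might remove some Q, but hardly dependably. Survivors could regrow overnight, although we would then be sequencing recovery. Larger cultures would not help if nearly everything dies.

So I expect good growth with vehicle, substantial and possibly near-normal growth with P, and little or none with Q, leaving too little RNA. I'm fairly confident of that order, but less so about complete killing, since salt tolerance is an inference from composition.

I wouldn't book the harvest at these doses. Let's first run a twofold dilution series of each peptide in the actual medium, vessels and inoculum, taking Q well below 3.1 µM and P above 16 µM. We should measure biomass over time, because RPMI encourages hyphae that distort cell counts. Then we harvest the four replicates at separately chosen doses giving about half the control growth, with the volume set by the biomass we measured.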